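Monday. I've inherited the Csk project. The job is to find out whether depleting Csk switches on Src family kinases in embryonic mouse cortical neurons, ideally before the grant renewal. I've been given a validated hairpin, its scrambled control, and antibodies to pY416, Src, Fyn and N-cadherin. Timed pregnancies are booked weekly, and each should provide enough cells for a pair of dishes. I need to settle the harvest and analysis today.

Where would the change happen? Adaptors hold Csk at the plasma membrane, but Fyn also lives in perinuclear compartments that see little Csk. If I blot everything together, that pool will probably drown the response. Immunoprecipitation or normalizing to total kinase would leave the pools mixed.

I'll therefore tag surface proteins and collect the kinases that come along. Those associations must survive lysis, so I cannot harvest in hot SDS.

1. I'll process each hairpin and scrambled pair two days after transfection and plating.
2. I'll rock the intact cells in 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C, then wash twice with 50 mM glycine in PBS.
3. I'll scrape into 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with EDTA-free protease and phosphatase inhibitors.
4. After an hour on ice, I'll sonicate, spin at 5,000 × g for five minutes at 4°C, and save some supernatant as input.
5. The rest gets an hour with streptavidin-Sepharose at 4°C, followed by thorough washes in 50 mM Tris, 150 mM NaCl and 2 M urea.
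6. I'll boil beads and inputs for five minutes in SDS sample buffer with 100 mM DTT, then probe pY416 on one membrane. A dilution series will set unsaturated loads, with proportions fixed across samples.
7. I'll compute R = pull-down pY416 / input pY416, divide each knockdown R by its control R, and run a one-sample t test against one.

I'll plot the two signals separately as well, because cell-wide activation could lift both without moving R.

My controls are a no-biotin dish, a cytosolic marker for leakage, and a streptavidin blot for capture. Total Src and Fyn on the beads will separate phosphorylation from recruitment. N-cadherin is unsuitable for normalization because activation can raise its surface level.

Support for this method is narrow, so a pilot will set my replicate count. Any claim will cover only surface-associated kinase, without distinguishing Src from Fyn.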